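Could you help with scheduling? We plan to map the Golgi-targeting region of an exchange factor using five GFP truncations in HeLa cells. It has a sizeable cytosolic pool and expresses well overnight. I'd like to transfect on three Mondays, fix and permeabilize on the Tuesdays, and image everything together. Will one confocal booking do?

That timetable makes preserved samples your only record of something free to move. Preservation can shift or erase signals selectively, and do so identically every week. In muscle set in resin, for example, collagen can inexplicably lose its X-ray peaks while the filaments retain theirs.

Your truncations could be misread in either direction. One with little targeting left can look normal, probably through loss of its soluble pool, even when its neighbours look dispersed. Another can lose real Golgi localization during processing. Either would misplace your domain boundary.

Book all three Tuesdays, and measure targeting live before calling any region required or dispensable. Allow 30 minutes at 37°C in 1 µM BODIPY TR ceramide with BSA, a wash and a 30-minute chase. Use that channel to outline the Golgi, then calculate its share of each cell's background-subtracted GFP, accumulating 20–30 cells per construct, including wild type. Not every lab sees the same distortions, so process the dishes afterwards and check each construct against its live result.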